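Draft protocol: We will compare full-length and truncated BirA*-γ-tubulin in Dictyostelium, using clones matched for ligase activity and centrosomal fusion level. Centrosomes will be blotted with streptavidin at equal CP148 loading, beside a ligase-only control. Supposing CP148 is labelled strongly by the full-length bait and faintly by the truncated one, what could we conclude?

Comments: Unequal expression is the obvious objection, and matching the clones answers it. You are also interpreting a lack of signal from an assay that needs a chemical reaction as well as closeness. That misleads when the target reacts poorly wherever it sits, as γ-tubulin itself does with biotin.

Here, however, the target is the same unaltered CP148 in both strains, and its strong band with the full-length bait would show that it accepts biotin well. The ordinary reading stands.

1. Identify CP148 by aligning antibody and streptavidin strips from one blot.
2. Compare both strains with the control, and repeat with independent preparations.
3. Conclude that truncation leaves less CP148 within reach of the ligase, without claiming a distance or a loss of direct binding.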